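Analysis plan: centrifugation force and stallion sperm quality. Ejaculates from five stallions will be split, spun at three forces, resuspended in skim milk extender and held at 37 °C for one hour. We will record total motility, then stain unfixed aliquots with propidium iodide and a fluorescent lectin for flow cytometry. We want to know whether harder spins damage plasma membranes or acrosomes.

We will stain live as planned, gate single sperm, and compare membrane-intact and acrosome-reacted percentages across forces, blocking by stallion.

That approach misleads in capacitating media containing albumin, bicarbonate and calcium, where motile sperm stick head to head and are gated out, leaving an excess of dead and reacted cells. Such samples need a fixable viability dye, fixation and disaggregation. Ours stay in milk extender, where this agglutination is not expected, so the extra processing is unnecessary. Total motility will be reported beside each result as usual.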